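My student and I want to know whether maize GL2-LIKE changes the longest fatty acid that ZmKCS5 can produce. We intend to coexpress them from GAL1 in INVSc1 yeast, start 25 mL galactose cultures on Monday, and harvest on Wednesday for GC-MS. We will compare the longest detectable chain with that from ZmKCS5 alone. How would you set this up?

The longest chain this pair makes depends on the expression regime. Your two-day GAL1 cultures will contain more very long chain fatty acids but end at the host's 28:0, hiding the extension to 30:0 that appears under the GPD regime. Keep wild-type INVSc1, move both genes behind GPD on high-copy plasmids, and grow in selective glucose medium at 30°C for 72 hours. Include empty-vector and both single-gene controls, and verify that a trace 30:0 spike is detectable. Harvest on Thursday, and score 30:0 unique to the pair as extension.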